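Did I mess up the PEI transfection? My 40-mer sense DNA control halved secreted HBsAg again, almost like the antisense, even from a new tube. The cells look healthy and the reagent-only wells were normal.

Probably not. The likeliest cause is the DNA/PEI complex itself. Branched PEI with DNA around 40 bases long, even unmodified, can lower secreted HBsAg in healthy cells regardless of sequence. It takes both components, so reagent-only wells miss it. If yours are phosphorothioates, they can also suppress HBsAg particle release without PEI.

For the next run, I would do the following:

1. Add an unrelated 40-mer of the same chemistry, at the same dose and PEI ratio. If it also halves HBsAg, the effect is general. If it doesn't, suspect your sense sequence and replace that control.

2. Measure HBV RNA, plus HBeAg if your system makes it. If both hold steady while HBsAg falls, the effect may be on particle production or release. True RNase H knockdown should lower the RNA.

3. Try a lipid reagent alongside PEI, confirming uptake with a fluorescent oligo. If the control stops inhibiting, switch reagents. A real antisense effect should persist.

4. Titrate both oligos, say at 10, 30 and 100 nM, keeping the PEI to DNA ratio fixed. You want a dose where only the antisense acts, though with 40-mers and PEI there may not be one.

If they never separate, move to a 16 to 20 base gapmer or siRNA. Both nonspecific effects weaken with shorter oligos, but 20-mers can still suppress with PEI, so keep matched controls. For now, judge your antisense against the sense control, which means it hasn't yet shown much specific activity.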